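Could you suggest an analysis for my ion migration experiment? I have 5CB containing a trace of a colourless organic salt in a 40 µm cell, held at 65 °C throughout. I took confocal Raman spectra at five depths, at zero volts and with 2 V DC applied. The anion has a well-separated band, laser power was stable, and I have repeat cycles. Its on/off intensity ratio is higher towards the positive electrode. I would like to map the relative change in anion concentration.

Your on/off ratios can be used as they are. The thing to consider with 5CB is whether the voltage switches an aligned nematic. When it does, the refractive index changes and the focus shifts, creating depth trends that have to be removed by dividing by the 625 cm⁻¹ band. At 65 °C, however, your sample is about 30 degrees above its clearing point. It is an isotropic liquid, and neither 2 V nor the movement of a trace salt will appreciably change its index. Any loss of signal with depth is common to both readings and cancels.

I would proceed as follows.

1. Subtract a local baseline and integrate the anion band over a fixed window.

2. Calculate I_on/I_off at each depth. This estimates the concentration relative to its starting value.

3. Average the cycles, using the same delay after applying the voltage, and plot the means with their uncertainties.

Read values reliably above one as accumulation and those below one as depletion. Each is an average over the focal volume, so a very thin layer at the electrode will be diluted by its surroundings.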